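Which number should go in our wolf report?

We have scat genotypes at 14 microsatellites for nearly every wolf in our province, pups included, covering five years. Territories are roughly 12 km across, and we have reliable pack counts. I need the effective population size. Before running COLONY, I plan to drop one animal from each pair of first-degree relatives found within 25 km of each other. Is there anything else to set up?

Best answer: Start at 12 km, your territory width. Removing more siblings should theoretically raise sibship-based effective size (Ne), but with almost everyone genotyped, thinning beyond a territory can lower it, possibly by a third or more at 25 km. You may be discarding settled neighbouring breeders, although that explanation is untested and the evidence is narrow. Check by running 10, 12, 15 and 25 km, reporting each estimate with its sample size. Favour the distance that agrees with demographic Ne, which for European wolves is roughly your pack count.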